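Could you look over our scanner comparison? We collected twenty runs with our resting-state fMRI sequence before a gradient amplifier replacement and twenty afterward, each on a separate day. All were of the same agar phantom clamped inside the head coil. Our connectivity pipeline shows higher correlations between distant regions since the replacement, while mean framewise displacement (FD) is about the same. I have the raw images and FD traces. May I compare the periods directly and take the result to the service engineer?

Yes, a direct comparison is appropriate. With volunteers, similar mean FD would leave a question open, because one set of people might jerk occasionally and another jitter steadily, with different consequences for connectivity. Your runs all come from a clamped agar phantom, which has no movement habits. Its FD mainly reflects estimation noise and scanner effects such as drift, and adjusting for those could erase part of the change you want to find.

I would proceed as follows.

1. Confirm that the sequence, coil, phantom placement, temperature, warm-up time and processing were comparable in both periods.
2. Calculate one average Fisher-transformed correlation between distant regions for each run.
3. Plot these values by date to see whether there is a step at the replacement or a gradual trend. If there is no trend, compare the periods with Welch's t-test and give a confidence interval.
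4. Calculate the standard stability measures, including temporal signal-to-noise ratio, percent fluctuation, drift and ghosting.

Send the engineer those plots along with a representative raw run from each period.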